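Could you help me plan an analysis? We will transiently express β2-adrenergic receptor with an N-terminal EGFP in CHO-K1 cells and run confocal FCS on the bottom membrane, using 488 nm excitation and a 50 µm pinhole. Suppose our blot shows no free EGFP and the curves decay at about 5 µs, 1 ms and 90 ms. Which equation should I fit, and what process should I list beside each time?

The usual first attempt is one membrane diffusion term with two blinking exponentials. That leaves strong deviations in the weighted residuals, because your 1 ms decay is diffusion inside the cell, which appears even with a clean blot. Use this equation instead:

G(τ) = (1/N) · [1 − T + T·exp(−τ/τT)] · [(1 − f)/(1 + τ/τslow) + f/((1 + τ/τfast)·√(1 + τ/(s²·τfast)))] + G∞

Fix s to your calibrated axial-to-lateral ratio. Fit the apparent particle number N, dark fraction T, fast fraction f and offset G∞, and start τT, τfast and τslow at your three times.

Next, take a few cells to a 100 µm pinhole at the same laser power and confirm that τfast grows. Then focus slightly up into the cytoplasm, where f should climb while the diffusion coefficients hold steady. Whether the material is vesicle-borne receptor or something soluble is unsettled, so leave its identity out of your table.

With both responses confirmed, list 5 µs as EGFP photophysics, 1 ms as fast intracellular diffusion, and 90 ms as lateral receptor diffusion.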